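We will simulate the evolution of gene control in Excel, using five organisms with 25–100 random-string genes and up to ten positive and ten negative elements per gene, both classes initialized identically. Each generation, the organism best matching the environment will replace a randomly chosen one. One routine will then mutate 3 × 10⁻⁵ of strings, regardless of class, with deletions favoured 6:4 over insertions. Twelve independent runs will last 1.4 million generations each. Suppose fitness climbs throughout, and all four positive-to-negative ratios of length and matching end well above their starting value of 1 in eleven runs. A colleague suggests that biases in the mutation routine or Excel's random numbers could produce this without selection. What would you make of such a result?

I start by asking what could tell a positive element from a negative one. The classes begin identically and pass through the same mutation routine, so without selection I could swap their labels and change nothing. The 6:4 deletion bias is real and has time to act: each string receives roughly 40 mutations along a lineage over 1.4 million generations. But it erodes both classes equally. To move the ratios consistently, it needs something that protects one class more than the other, and that is selection.

Could Excel's random numbers break the symmetry? Some of its generators have short periods or serial correlations, and a run this long could recycle a sequence. To explain the result, however, the flaw would have to line up with the positions of positive and negative strings, treat them substantially differently, and keep the same direction across independent runs. I can imagine that happening, but nothing in this design suggests it, and ordinary generator imperfections would affect both classes alike.

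I also consider drift, which is strong with five organisms and could produce an extreme ratio in any one run. It has no preferred direction, though. The four ratios are correlated, so I count each run only once, and eleven or more of twelve agreeing in either direction has a chance probability of about 0.6%. Meanwhile, the climbing fitness shows that copying the best organism is working as intended.

I would read the result as selection favouring longer, better-matching positive elements over negative ones in this model, and I would consider the colleague's explanation very unlikely. Deletion pressure may widen the gap by eroding whatever selection does not maintain, but it cannot choose the direction. Choosing the parent at random should leave the log ratios scattered around zero, should a demonstration be wanted. The conclusion applies to the model's rules for expression and fitness, and does not by itself extend to real genomes.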